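Outlining a small auditory nucleus on brain scans is meant to let you compare its response to sound between groups. I read that tinnitus patients can look more responsive with hand-drawn outlines, yet not with a standard template. The choice can affect patients more than controls, and nobody knows why.

Face research has something similar. Women adjusting men's faces for attractiveness slim them in frontal photographs, and fresh raters do the same. Show 3D models from two angles, though, and the slimming can disappear, again without explanation. In both cases, I notice, agreement among people says nothing about the measuring choice common to them all.

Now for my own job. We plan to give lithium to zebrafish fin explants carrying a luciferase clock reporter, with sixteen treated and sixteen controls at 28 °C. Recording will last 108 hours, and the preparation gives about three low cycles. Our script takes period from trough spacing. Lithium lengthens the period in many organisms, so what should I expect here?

All thirty-two traces will pass through one definition of period, so any bias in it will be missing from my error bars. The explants are my raters, and trough spacing is my outline or photograph.

In weak cell rhythms, different estimators can give significant effects of opposite sign, probably because the waveform alters between cycles. With three troughs, a two-hour slip in the last makes an hour of apparent period. That evidence is thin, and for fins it's only a suspicion. Still, I can't forecast the script's answer from lithium's reputation. I might announce that fish respond backwards when only a trough has moved.

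Unlike the face researchers, I need no new data to check. I'll detrend and smooth, then estimate period over hours 24 to 96 from a damped cosine fit, peaks, troughs, rising crossings and falling crossings. Each gets its own Bonferroni-corrected permutation test, with no averaging across methods. If all five point to lengthening, I'll report that with the range of sizes. If significant effects conflict, I'll write that no consistent period change could be established.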